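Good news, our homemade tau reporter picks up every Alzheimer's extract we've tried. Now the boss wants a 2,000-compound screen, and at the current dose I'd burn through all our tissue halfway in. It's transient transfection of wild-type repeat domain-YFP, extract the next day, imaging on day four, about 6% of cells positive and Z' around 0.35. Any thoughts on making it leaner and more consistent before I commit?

I'd make a stable clonal line with P301S or P301L repeat domain before screening. The mutant is generally much more sensitive to seeding, and a clone removes transfection variability. Allow six to eight weeks, and pick for low background and strong response to your extract. The existing Diamond lab P301S FRET biosensor from ATCC is quicker, while a stable wild-type clone is better if native sequence matters.

If you're adding extract naked, the biggest immediate saving is Lipofectamine 2000, which often cuts the seed needed tenfold or more. It bypasses natural uptake, though, so skip it if you want uptake inhibitors.

Move to 384-well plates, starting around 3,000 cells and 0.1 to 0.2 µL lipid per well. Titrate extract in threefold steps, read at 48 and 72 hours, and take the lowest subsaturating dose giving Z' above 0.5 on three days. Image at least 2,000 cells per well, since counting noise hurts at 6% positive.

Pool, sonicate and freeze single-use aliquots for the whole screen plus retests. One pass at 10 µM takes seven plates with controls. Track nuclear counts and YFP intensity to flag false hits.

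If tissue is still short, screen with lysate from Alzheimer's-seeded cells or recombinant fibrils, then confirm hits with brain extract and your wild-type reporter, because the fibril conformations may differ.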